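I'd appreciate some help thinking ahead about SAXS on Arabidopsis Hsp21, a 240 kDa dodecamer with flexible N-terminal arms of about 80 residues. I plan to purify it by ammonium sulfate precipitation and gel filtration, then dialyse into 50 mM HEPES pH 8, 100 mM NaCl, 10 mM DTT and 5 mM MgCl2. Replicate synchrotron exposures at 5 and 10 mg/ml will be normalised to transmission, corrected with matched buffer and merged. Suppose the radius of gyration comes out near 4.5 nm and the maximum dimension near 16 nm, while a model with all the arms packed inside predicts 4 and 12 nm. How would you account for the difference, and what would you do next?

My first thought is that twelve flexible 80-residue arms could easily add 4 nm to the maximum dimension if some project outwards. If that reading proved wrong despite good buffer matching and reproducible exposures, where would the error have entered?

I would suspect aggregates formed during concentration or dialysis, after gel filtration, because replicate exposures would reproduce them perfectly. Roughly, raising the radius of gyration from 4 to 4.5 nm would take about a tenth of the protein as paired dodecamers, or less as larger clumps. That is possible, but larger clumps should bend the Guinier plot, and reversible association should differ between 5 and 10 mg/ml. Stable pairs are harder to spot, although they would tend to leave a tail beyond 16 nm. With a soluble, gel-filtered protein and DTT limiting disulfide formation and radiation damage, I consider this the less likely explanation.

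Repulsion worries me less. The protein occupies roughly 1% of the volume, and 100 mM salt screens charges over about 1 nm. Any remaining repulsion would make the particle look smaller, so it cannot explain the excess.

I would therefore attribute the difference to at least some arms extending flexibly outside the core. Before merging, I would confirm linear Guinier regions, agreement between concentrations and a mass near 240 kDa. Next I would fit ensembles with a fixed core and varying numbers of outward arms, then test their exposure by limited proteolysis or NMR. SEC-SAXS would be worthwhile if those initial checks disagreed.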